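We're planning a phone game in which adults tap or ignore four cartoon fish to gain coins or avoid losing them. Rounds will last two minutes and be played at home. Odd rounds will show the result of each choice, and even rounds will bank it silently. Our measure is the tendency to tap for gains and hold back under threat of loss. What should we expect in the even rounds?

Your players will sometimes act without finding out what came of it. That may weaken their feeling of influence, leaving cues more sway, or it may simply make them hesitant.

You couldn't deduce the net effect from that, but in the laboratory version with faces, hiding feedback can increase this Pavlovian bias by about two fifths. Responses drop mostly for loss cues, and overall accuracy rises a little. The evidence is slim and home play may differ, but I suspect your silent rounds will look both more skilled and more biased. A total score would conceal half of that story.

Predict the larger bias, and check each fish separately, adjusting for round number. If the pattern transfers, tapping to gain should hold steady, tapping to avoid loss should worsen, and both kinds of withholding should improve, especially for losses. Collect control ratings after each round, and keep plain caution among your explanations.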